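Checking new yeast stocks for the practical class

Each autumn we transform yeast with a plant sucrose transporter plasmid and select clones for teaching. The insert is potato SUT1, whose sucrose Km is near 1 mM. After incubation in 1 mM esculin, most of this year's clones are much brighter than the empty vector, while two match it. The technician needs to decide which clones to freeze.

Fluorescence builds up as transporters carry esculin into cells, at a fraction S/(Km + S) of their maximum rate. For low-affinity SUT4 proteins, 1 mM can leave real uptake at background, which calls for trying 8 mM at pH 5 with sucrose competition. That adjustment has mixed support and needs checking by titration. Our insert is high-affinity SUT1, however, so the ordinary screen applies.

1. Keep esculin at 1 mM, in 25 mM citrate near pH 3. The bright clones already show that this concentration reveals this protein.
2. Confirm candidates by shaking pellets in 200 µL for 60 minutes at 30 °C, alongside empty vector to define background.
3. Spin at 1,300 × g for five minutes and wash twice, because external dye also fluoresces.
4. Measure at 367 nm excitation and 454 nm emission, dividing by OD600 so that dense cultures gain no advantage.
5. Freeze consistently bright clones and discard the two dim ones. They failed under suitable conditions, so there is no reason to retest them with more esculin.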